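Anyone testing a drug against receptor shedding would assume that less receptor means failure. Yet a blocker that protects CD16a on natural killer cells in mouse blood can leave tumour immune cells with less, probably because production and internalisation differ there.

Similarly, few bacteria inside macrophages seems to mean efficient killing. But some isolates frequently leave alive and die in the antibiotic outside, so they merely look like poor survivors. Both readings credit one process with a quantity that several control.

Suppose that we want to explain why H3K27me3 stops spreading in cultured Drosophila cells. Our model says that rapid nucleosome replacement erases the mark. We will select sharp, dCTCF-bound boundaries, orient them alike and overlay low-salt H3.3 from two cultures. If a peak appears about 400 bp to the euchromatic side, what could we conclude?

This too assigns an amount to a single process, ignoring the other routes in and out. H3.3 is our receptor or bacterial count, and it reflects variant choice and residence time. Long residence might create the peak, though nobody has shown this, and we would endorse the model wrongly.

Despite their genome-wide agreement, H3.3 peaks at dCTCF boundaries while metabolically labelled turnover sinks below neighbouring levels. At GAGA factor sites they rise together. Therefore:

1. Conclude only that H3.3 is enriched, noting that labelling points to slower exchange.
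2. Label new histones, with GAGA factor sites as the positive control.
3. Compare peak with flanks, accounting for nucleosome occupancy.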